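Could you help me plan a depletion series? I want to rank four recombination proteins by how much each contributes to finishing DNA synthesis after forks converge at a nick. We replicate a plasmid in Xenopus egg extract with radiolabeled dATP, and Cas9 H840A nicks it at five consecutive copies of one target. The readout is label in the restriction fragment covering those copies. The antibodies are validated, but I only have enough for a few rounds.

Change the substrate before spending any antibody. Five tandem targets give efficient collapse but can suppress completion of synthesis, possibly because Cas9 stays bound. If the mock depletion already shows no repair, even an essential protein will look dispensable.

A single target permits repair but is noisy for ranking. Since your question does not require Cas9, I would proceed as follows.

1. Alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp.
2. Nick in vitro and gel-purify the circles to remove the enzyme.
3. Prebind Tet repressor for an hour and include it in the extract to inhibit resealing. Omit it for no-collapse controls.
4. For each depletion, estimate collapse from early undigested samples as f = 2L/(L + C), where L and C are the linear and circular monomer signals.
5. At two hours, purify with phenol–chloroform and digest. Normalize the spanning fragment, including slightly shortened forms, to a control fragment and the no-collapse reaction.

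Confirm that mock-depleted extract clearly exceeds the no-repair baseline of 1 − f/2, adjusted for replication efficiency. Then rank the depletions by how closely each approaches its own baseline.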